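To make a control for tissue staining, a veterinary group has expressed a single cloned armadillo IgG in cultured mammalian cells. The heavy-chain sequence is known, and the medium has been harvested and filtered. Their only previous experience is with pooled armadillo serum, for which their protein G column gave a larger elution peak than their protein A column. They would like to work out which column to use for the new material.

Start with one molecule. It stays on a column when residues at its CH2–CH3 junction fit the immobilised ligand. Proteins A and G use overlapping but different contacts, and subclasses can differ at those positions.

Next consider serum. Its elution peak is the sum, over all subclasses, of the amount loaded multiplied by the fraction recovered. Abundant subclasses can therefore determine the overall preference while another behaves quite differently. Cloning keeps just one term, which cannot be deduced from the sum. Indeed, recombinant black flying fox IgG1 purifies on either resin despite the preference of flying fox serum IgG for protein G.

The choice must therefore come from the clone. Identify its subclass, align its Fc with human IgG1 and compare both sets of contact residues. If the protein A footprint is largely conserved, try that resin, which typically permits milder elution.

Sequence only predicts armadillo binding. Load a sample below capacity, elute at pH 3.0, neutralise, and compare heavy chain across load, flow-through and eluate. Use protein G if much intact antibody goes uncaptured.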